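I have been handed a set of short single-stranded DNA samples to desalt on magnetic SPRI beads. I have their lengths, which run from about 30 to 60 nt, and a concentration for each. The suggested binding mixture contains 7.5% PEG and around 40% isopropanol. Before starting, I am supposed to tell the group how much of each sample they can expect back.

A quick estimate of half or better for everything would overstate my shortest samples' recovery severalfold. Around 40% isopropanol, I should keep most of a 60-mer, about a tenth of a 37-mer and almost none of a 30-mer. Half recovery takes roughly 39% at 58 nt, 48% at 37 nt and 53% at 30 nt.

I therefore need to let the shortest wanted strand set the concentration. I will use at least 51% for strands near 37 nt. For 30 nt I will use 54.5% and warn the group that they may still lose around two-fifths.

For sample volume X and isopropanol percentage Q, my total is V = X/(0.625 − Q/100). I add 0.375V of beads in 20% PEG and 2.5 M NaCl, plus QV/100 of pure isopropanol. Adding alcohol alone would dilute the PEG.

These expectations rest on one bead formulation. Before promising anything, I will try each length at my chosen concentration and three points either side, and compare input with eluted amounts by fluorometry.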